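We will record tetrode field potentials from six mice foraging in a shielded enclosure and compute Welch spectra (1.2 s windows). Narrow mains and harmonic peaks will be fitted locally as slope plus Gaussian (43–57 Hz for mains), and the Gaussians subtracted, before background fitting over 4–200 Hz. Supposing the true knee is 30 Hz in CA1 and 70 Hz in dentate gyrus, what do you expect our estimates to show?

My first question is whether removing mains could carve away real background, since 50 Hz lies between the two knees. Windows of 1.2 s give bins about 0.83 Hz apart, so with a usual taper the line occupies roughly four of the seventeen bins in 43–57 Hz. That leaves enough on either side to anchor the slope, and shielding should keep leakage small.

The background does curve, and the Gaussian could absorb some of that curvature. However, the interval spans only about 0.12 decades, over which I estimate a smooth knee departs from a straight log-log line by a few percent at most. Only the Gaussian is subtracted, so the slope stays. Even a 10% error in a few bins at each harmonic is small against roughly 235 fitted bins, whereas moving a knee from 30 to 70 Hz changes relative power severalfold across much of the range.

I also wonder whether the range captures the higher knee, but 200 Hz leaves about 1.5 octaves above it, enough to locate the bend with somewhat less precision.

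I expect estimates near 30 Hz in CA1 and 70 Hz in dentate gyrus, clearly separated, with mains subtraction shifting them by roughly a hertz or less.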